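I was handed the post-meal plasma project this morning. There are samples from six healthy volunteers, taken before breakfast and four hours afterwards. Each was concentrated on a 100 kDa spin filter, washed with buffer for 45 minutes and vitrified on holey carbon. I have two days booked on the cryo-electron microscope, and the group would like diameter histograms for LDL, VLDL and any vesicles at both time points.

I first need to ask what will be visible. Washing leaves antibodies, fibrinogen and residual albumin above that membrane, and their superimposed images will hide much of the LDL. A histogram of everything I pick would skew large.

I will therefore accept grainy, thin ice wherever 30–80 nm VLDL stands out, and size those particles. Small vesicles should turn up only occasionally. Anything at 18–25 nm gets logged as putative LDL.

Running a 35 nm size exclusion column would clean the images but deplete LDL too, so I will request NMR for that part.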